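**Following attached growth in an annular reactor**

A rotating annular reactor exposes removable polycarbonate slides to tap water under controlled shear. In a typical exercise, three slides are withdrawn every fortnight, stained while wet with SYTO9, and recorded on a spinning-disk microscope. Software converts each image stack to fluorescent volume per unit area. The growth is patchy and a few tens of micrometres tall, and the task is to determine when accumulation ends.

These volumes arise when dye diffuses into a colony and software counts the voxels that become bright enough. A large colony may light up only at its rim, even on a mostly bare slide. Cells can therefore multiply severalfold while measured volume barely moves.

Establish staining on the oldest growth, raising dose or time until interiors brighten no further, with sterile slides as background controls. At each withdrawal, divide every slide. Image one portion and examine XZ and YZ sections of its biggest colonies. Sonicate the other for about three minutes in filtered, dechlorinated water, scrape, rinse, and pool. Count cells by flow cytometry with SYBR Green I:

Cells per area = concentration × pooled volume ÷ sampled area.

Where counts climb while volume stalls and colonies look hollow, take the growth curve from the counts. Report volume as a lower bound, alongside a version with outlines filled in each slice. Filling needs validation against the counts, because dark centres can also be real cavities.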